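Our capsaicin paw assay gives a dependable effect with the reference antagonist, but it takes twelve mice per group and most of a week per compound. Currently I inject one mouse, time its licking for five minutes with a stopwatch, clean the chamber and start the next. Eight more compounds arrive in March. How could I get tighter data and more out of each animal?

Your biggest gain will come from filming four to six mice at once in screened chambers, with injections staggered by two minutes. Habituate the next batch meanwhile and score blind later.

- Standardize delivery with one injector, a Hamilton syringe, a 30-gauge needle and a fixed pretreatment interval, since injections often drive scatter.
- Score licking and flinching in one-minute bins, keeping five-minute licking primary.
- If approved, add von Frey at baseline and 30 minutes to measure hypersensitivity too.
- Test two or three compounds against shared, concurrent vehicle and reference groups, enlarging the vehicle group and using Dunnett's test.

Before March, pilot this with your reference antagonist and recalculate group size. Try a counterbalanced crossover on the opposite paw a week later, which saves more mice if individual responses correlate.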